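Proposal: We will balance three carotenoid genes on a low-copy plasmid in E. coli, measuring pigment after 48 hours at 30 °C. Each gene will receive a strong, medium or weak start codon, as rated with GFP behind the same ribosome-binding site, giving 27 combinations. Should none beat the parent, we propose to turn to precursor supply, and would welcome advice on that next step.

Review: The fallback assumes that ratings earned in one context hold in three others. Such ratings have their original context built in, and predict more resemblance than exists. Chemists meet this in ring-on-thread molecules: an NMR signal that moves upfield when a plain ring slides along goes downfield when the ring carries a porphyrin, probably because that molecule folds.

Your plain ring is GFP. Each carotenoid gene brings a different sequence after the start, probably altering mRNA folding or offering other initiation sites. Your "medium" could be nearly full strength, and a codon rejected as silent could be ideal. You might abandon balancing without having sampled the useful levels.

Start-codon strengths can change severalfold and change order between genes, even with identical upstream DNA, and a common start such as GTG can fall behind unconventional ones. Before turning to precursors, therefore, put NNN at all three starts, join the genes by Golden Gate assembly, and sequence the pool to confirm even base representation. There are 262,144 combinations, but you need only a good one, so prescreen by colony colour. Compare product, intermediates and biomass with the parent. Then sequence, rebuild and retest the best, keeping any with unconventional starts.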